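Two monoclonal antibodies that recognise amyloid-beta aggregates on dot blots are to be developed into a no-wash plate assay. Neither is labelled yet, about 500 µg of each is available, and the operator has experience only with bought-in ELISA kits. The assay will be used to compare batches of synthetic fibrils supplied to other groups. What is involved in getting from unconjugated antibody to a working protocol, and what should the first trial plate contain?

I would develop a TR-FRET assay, which involves labelling the antibodies, choosing the best pairing, and fixing the conditions against a reference fibril batch. Allow a few weeks, and first confirm access to a reader with time-resolved fluorescence.

The antibodies must be free of BSA, Tris and glycine, so purify or desalt them as needed to about 1 mg/ml. Using amine-reactive kits, label 100 µg of each with terbium donor and another 100 µg with a compatible acceptor, then remove free label. Repeat the dot blot to confirm binding. Custom labelling is a sensible alternative for a newcomer.

On a white, low-volume 384-well plate, test all four donor and acceptor combinations, including each antibody with itself. Start with 1 nM donor and 10 nM acceptor in 20 µl of buffer containing 0.1% BSA and 0.05% Tween 20. Give each pairing triplicate threefold fibril dilutions from about 1 µM to 0.1 nM monomer equivalents, plus fresh monomer, no-fibril and donor-only controls. Read the acceptor/donor ratio after two hours and overnight.

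Choose the pairing that best separates fibrils from monomer, then titrate the antibodies. Unlike in a washed ELISA, excess sample lowers the signal, so always test several dilutions. Freeze single-use reference aliquots and standardise sonication, because fibril length and structure affect the signal as well as mass.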